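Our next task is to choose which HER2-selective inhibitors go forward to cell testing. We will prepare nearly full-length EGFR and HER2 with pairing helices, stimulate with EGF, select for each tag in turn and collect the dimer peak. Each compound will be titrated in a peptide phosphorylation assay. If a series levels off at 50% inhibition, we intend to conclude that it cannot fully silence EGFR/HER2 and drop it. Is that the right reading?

Measure how much of the assay pool is heterodimer before dropping anything. A compound that silences EGFR/HER2 completely could still level off at 50% if EGFR homodimers supply the remaining signal. In EGF-bound, kinase-deleted preparations, homodimers can reach roughly half the dimer particles in cryo-EM despite tethering and this same purification sequence. Your constructs contain kinases, so treat that as a risk whose size you must measure.

First, apply aliquots to excess HER2-only capture resin and to blank resin, and blot what stays unbound for both receptors. Loss of EGFR together with HER2, with recovery from the blank, means little separate homodimer. If considerable EGFR remains once HER2 is gone, gel filtration will distinguish homodimer from monomer, although either could form through dissociation on the resin.

Second, determine the pool's molar ratio of EGFR to HER2, R, by quantitative mass spectrometry. When the two dimers are the only species, the heterodimer fraction is f = 2/(R + 1).

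Third, assay EGFR homodimers under identical conditions, with vehicle and at every inhibitor concentration.

Fourth, provided the species contribute independently and their proportions hold across the titration, calculate k_hetero = [k_obs − (1 − f) × k_homo]/f at each dose, with rates per dimer. Replot inhibition from these values. A corrected curve approaching zero activity means the plateau came from homodimer. A remaining plateau supports incomplete inhibition of the heterodimer.

For the cell stage, transfect EGFR-knockout cells, such as the SUM159 knockout, with HER2 and an EGFR whose dimerization arm, residues 266–281 including the signal peptide, is replaced by a glycine–serine linker. The homodimer needs that arm, while the heterodimer needs only HER2's. EGF-induced EGFR phosphorylation therefore drops strongly, though not necessarily to zero, and HER2 phosphorylation persists. Replace HER2's arm, residues 270–285, for a negative control.

Keep every series in contention until the corrected curves are available, and rank the compounds on those.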